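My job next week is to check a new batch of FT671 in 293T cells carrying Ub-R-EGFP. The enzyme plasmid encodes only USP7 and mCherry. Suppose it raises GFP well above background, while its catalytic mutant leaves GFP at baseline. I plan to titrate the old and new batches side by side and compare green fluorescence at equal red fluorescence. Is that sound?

I would worry if a high-affinity nanobody held USP7 on the reporter. Then even dead enzyme can preserve GFP, and a good inhibitor can seem to do almost nothing. But this plasmid encodes no binder, so there is no tether to weaken. The free enzyme gives a good signal and its mutant gives none, which is just when tethering is best skipped. The plan is sound. I'll run both titrations with vehicle and mutant controls, and accept the new batch if the curves agree.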